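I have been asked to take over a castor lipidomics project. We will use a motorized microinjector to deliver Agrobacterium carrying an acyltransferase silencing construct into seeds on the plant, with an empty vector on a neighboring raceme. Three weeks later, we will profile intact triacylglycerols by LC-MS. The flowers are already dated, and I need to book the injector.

I will book it for about 40 days after pollination, when oil synthesis peaks. Silencing sooner sounds attractive, but nearly all seeds injected at 20–30 days abort within 20 days, and much older seeds have little oil left to make. Nobody knows whether gentler delivery rescues young seeds, so I would need a pilot followed to harvest before trusting the motor to help. Even with dilute bacteria and a second hole to relieve pressure, I should lose 50–60%. I will inject at least five fruits for every two I need.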